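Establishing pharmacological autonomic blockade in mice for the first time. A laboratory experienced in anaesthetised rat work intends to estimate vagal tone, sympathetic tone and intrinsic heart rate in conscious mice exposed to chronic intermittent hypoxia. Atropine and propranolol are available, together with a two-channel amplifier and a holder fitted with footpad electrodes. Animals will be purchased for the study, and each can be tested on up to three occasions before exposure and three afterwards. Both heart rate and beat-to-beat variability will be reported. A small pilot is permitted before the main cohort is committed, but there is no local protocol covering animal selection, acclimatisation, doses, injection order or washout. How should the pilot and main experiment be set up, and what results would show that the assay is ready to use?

I'd pilot six to eight mice aged 10 to 12 weeks, matching the main cohort's sexes, half C57BL/6J and half B6 × 129 F1 hybrids such as B6129SF1/J. Restrained B6 mice can have so little variability that a further fall is hard to detect, while hybrids may start severalfold higher. This varies between labs, so let your pilot baselines decide the strain. Allow two weeks after delivery, including five daily holder sessions. Keep the holder warm and test at a fixed time, because cold and stress suppress vagal tone.

Allow 15 minutes to settle and record ten minutes of baseline at 2 kHz or more. Give atropine at 1 mg/kg intraperitoneally (5 ml/kg), analyse minutes 10 to 15, then add propranolol at 4 mg/kg and repeat. Use the three occasions for atropine first, propranolol first and two saline injections, in balanced order, 48 to 72 hours apart.

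Relative to saline, the rise after atropine alone estimates vagal tone and the fall after propranolol alone estimates sympathetic tone. Double blockade gives intrinsic rate. Report RMSSD and SDNN alongside heart rate.

The assay is ready when baselines repeat within roughly 10%, saline effects settle, atropine raises rate and sharply lowers RMSSD, propranolol slows rate, and both orders give similar intrinsic rates. RMSSD should also start at several milliseconds, since blockade can reduce a baseline too low to reveal subtler changes. A pilot top-up dose should add nothing. Baselines above about 700 beats per minute with little atropine response call for more habituation, the other strain or telemetry.

Size the main study from pilot variability, expecting roughly 10 to 12 per group, randomised to hypoxia or matched air cycling. Repeat the sessions afterwards, continuing exposure between test days so that effects don't fade.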